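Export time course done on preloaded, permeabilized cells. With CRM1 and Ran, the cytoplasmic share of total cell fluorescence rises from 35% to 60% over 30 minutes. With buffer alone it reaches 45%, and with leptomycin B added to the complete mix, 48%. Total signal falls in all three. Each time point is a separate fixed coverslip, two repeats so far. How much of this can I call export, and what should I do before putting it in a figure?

At most, about 12 of the 25 percentage points look like CRM1-dependent export, that being the gap between the complete mix and leptomycin B. Buffer alone gives 10 points, probably from leakage or residual transport. The agreement between those controls is encouraging, but two repeats make it provisional.

The bigger problem is the readout. Exported cargo mostly diffuses out of permeabilized cells, so the cytoplasmic share can rise simply because the nucleus dims while cargo stuck outside it stays put. Those 12 points therefore don't tell you how much was exported. Reanalyze your images for background-subtracted nuclear intensity, using a DNA mask and normalizing to time zero, provided exposures were identical. The extra nuclear loss that leptomycin prevents is what you can call CRM1-dependent export.

Your starting 35% suggests some sticking, which 0.01% Triton X-100 in the loading and export mixes can reduce. Pilot it first, and use 1% BSA instead if nuclei admit a cargo-sized dextran or lose more cargo without export factors. Don't pool runs from different buffers.

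For the figure, get at least three independent experiments and plot each one's mean for all three conditions. Preincubate CRM1 with leptomycin for about 15 minutes so that inhibition is complete, and check that nuclei still exclude 70 kDa dextran at 30 minutes. If they leak without Triton, reduce the digitonin.

Falling total signal is expected, and bleaching is an unlikely cause with separate coverslips. If coverslip scatter obscures the difference, follow the same nuclei unfixed in a chamber.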